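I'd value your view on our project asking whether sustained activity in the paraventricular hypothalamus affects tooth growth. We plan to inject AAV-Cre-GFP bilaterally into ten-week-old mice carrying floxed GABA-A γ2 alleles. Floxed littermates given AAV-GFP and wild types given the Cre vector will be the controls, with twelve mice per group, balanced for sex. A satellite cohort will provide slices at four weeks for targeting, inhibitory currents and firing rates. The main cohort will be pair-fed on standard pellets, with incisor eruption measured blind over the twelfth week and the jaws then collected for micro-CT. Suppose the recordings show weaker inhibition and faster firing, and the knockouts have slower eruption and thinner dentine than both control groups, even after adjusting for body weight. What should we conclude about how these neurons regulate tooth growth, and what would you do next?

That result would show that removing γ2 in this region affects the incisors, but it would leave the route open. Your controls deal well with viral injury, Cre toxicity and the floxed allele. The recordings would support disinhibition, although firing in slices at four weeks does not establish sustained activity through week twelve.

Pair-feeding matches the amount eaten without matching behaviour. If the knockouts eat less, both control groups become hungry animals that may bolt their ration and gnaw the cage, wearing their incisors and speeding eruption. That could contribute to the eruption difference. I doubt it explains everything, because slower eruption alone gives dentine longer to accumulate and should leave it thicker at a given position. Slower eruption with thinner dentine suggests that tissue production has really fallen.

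What state are these neurons in by the time the teeth are measured? They will have spent eight more weeks with weakened inhibition, and prolonged excitation can overload neurons with calcium and kill them. I cannot tell from the design whether that happens here, but it would reverse the interpretation, because the teeth could then reflect a hypothalamic lesion. Neither control loses inhibition, so neither would reveal it, and later recordings would sample only survivors.

I would conclude that γ2 deletion in this region impairs incisor growth, without yet saying whether more or less neuronal output is responsible. Next, keep the brains when you collect the jaws, and add histology animals from all three groups at four and eight weeks. Count paraventricular neurons with a stain independent of GFP, and stain for cleaved caspase-3. If neurons are lost, these dental results cannot be assigned to sustained activity. If they survive through week twelve and still fire faster, that interpretation becomes reasonable.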